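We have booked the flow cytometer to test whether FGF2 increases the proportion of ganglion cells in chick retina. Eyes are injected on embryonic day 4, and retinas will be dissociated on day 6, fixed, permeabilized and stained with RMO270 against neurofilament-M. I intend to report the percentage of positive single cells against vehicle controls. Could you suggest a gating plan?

That percentage could make a general increase in neuron production look like a gain in ganglion cell fate. Neurofilament-M is briefly present in precursors of all retinal neurons, whichever instrument detects it. So is the RA4 antigen. Even in intact tissue, shape and vitreal position cannot sort these cells out.

Build the panel around Islet1 with exclusion markers.

1. Stage each embryo and compare like with like, since day 6 runs from Hamburger–Hamilton stage 27 to 31.
2. Dissect the same central patch, within 50–600 µm of the optic nerve head, pooling if necessary. Reserve some eyes from each group for histology.
3. Stain with mouse anti-Islet1, rabbit anti-Prox1, an antibody to choline acetyltransferase (ChAT) from a third species, and DAPI. The section dilutions, 1:50 for Islet1 and 1:5,000 for Prox1, need retitrating for suspensions.
4. Gate intact, nucleated singlets, and set thresholds with fluorescence-minus-one controls.
5. Keep Islet1-positive, Prox1-negative events, thereby dropping horizontal cells.
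6. Reject ChAT-positive events, because the earliest cholinergic amacrine cells fall inside that gate. If ChAT resolves poorly, cross-check an aliquot with Brn3a, which those cells lack, although it may miss some ganglion cells.
7. Divide the remaining events by all nucleated singlets. Report any RMO270 percentage separately as immature neurons and precursors of mixed identity.

Hu C/D can stand in for Islet1 if you use it for all samples with the same exclusions.

Support for these markers comes mainly from qualitative tissue staining, so validate your percentages against confocal counts in 10 µm sections of the reserved eyes. In both groups, Islet1 should mostly coincide with Hu C/D and remain separate from AP2α. For two mouse primaries, first develop Islet1 at roughly 1:5,000 with tyramide, verifying that your ordinary secondary cannot see it. Avoid postponing collection to day 7, when both markers label other neurons more widely.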